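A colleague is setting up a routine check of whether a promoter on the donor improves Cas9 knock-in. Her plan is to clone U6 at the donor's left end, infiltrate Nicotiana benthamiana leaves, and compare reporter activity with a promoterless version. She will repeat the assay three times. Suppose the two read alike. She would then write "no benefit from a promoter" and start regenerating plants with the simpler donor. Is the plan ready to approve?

**Review.** The plan needs one more donor. In infiltrated N. benthamiana leaves, left-end U6 gives no detectable gain, whereas right-end U6 raises knock-in signal about fourfold. Equal readings are what her design should produce even when the promoter is useful, and replication cannot reveal a placement she has left out. Her fallback is also risky: with ordinary Cas9, a promoterless donor can yield no stable lines, though the counts behind that are small.

The revised procedure is as follows.

1. Build promoterless, left-U6 and right-U6 donors, starting with left U6 facing forward and right U6 in reverse. Give each 1-kb arms, in-frame GUS containing an intron, and two flanking guide sites to release the donor. Make synonymous changes at guide sites inside the arms.
2. Clone them into an identical Cas9 and guide vector. Unless the target is NbPGK, where the placement difference is established, regard the right end as the leading candidate and also prepare each donor without nuclease to account for any signal from unintegrated DNA.
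3. Bring Agrobacterium to OD600 0.8 in 10 mM MgCl2, 10 mM MES and 150 µM acetosyringone at pH 5.6. Leave it for 3 hours at room temperature and infiltrate plants aged four to six weeks.
4. Harvest after two days, pooling three leaves per plant. Measure GUS, subtract nuclease-free signal where it was measured, and express each result relative to the promoterless donor. Keep her three independent experiments.
5. Select the placement with the greater gain. Only if neither helps should she turn to vCas9 or donor tethering as a rescue.
6. Regenerate with the selected donor and sequence both junctions.

Approve the work once the right-U6 construct is added. She should expect it to give the highest signal and, when it does, use it for regeneration.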